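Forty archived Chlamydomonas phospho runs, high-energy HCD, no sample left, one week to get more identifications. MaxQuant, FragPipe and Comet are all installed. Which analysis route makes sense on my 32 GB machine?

I'd use FragPipe with phosphate searched only as labile mass offsets, since high-energy HCD produces many fragments that a standard MSFragger search ignores. At around NCE 35 or above, most serine and threonine phosphates fall off, so keeping variable phospho as well adds little evidence and tends to cost matches. Your 32 GB should be enough.

Convert to centroided mzML and use the Chlamydomonas proteome, including organelle proteins, with contaminants and decoys. Start from the labile phospho workflow, with variable phospho off, offsets of 0, 79.96633, 159.93266 and 239.89899 on STY, delta mass localisation on, and a fragment remainder of -18.01056. Report mass shifts as variable modifications and validate with Percolator. Use trypsin if that matches the digest, two missed cleavages, up to three variable modifications and 20 ppm tolerances, assuming Orbitrap fragments. Give it about 24 GB, and split the database if memory runs short.

Spend the first day comparing this with the standard phospho workflow, including MSBooster and Percolator, on three representative files, as the gain varies. Below NCE 35, also try offsets plus variable phospho. Choose by unique phosphopeptides and confidently localised sites at 1% FDR, then run all forty with FDR controlled across the whole set. Localise with PTMProphet in lability mode, omitting the phosphoric acid loss, which water loss mimics. Report sites with localisation probability of at least 0.75 separately from ambiguous ones.

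Comet with a 97.9769 neutral loss and Percolator is the best fallback if the labile search disappoints or the fragments are low resolution. MaxQuant also scores these losses and suits comparison with older MaxQuant results, but could take several days. Avoid simply pooling lists from different engines, because their false positives accumulate.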